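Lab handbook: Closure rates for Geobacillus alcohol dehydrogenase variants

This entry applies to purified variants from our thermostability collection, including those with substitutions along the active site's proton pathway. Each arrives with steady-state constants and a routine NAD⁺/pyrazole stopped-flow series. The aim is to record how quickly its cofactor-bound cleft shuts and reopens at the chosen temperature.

1. Test trifluoroethanol and caprate alongside pyrazole, confirming that each binds. Pyrazole traps the closed enzyme through deprotonation and adduct formation, which pathway substitutions can slow and excess ligand cannot accelerate. Trifluoroethanol avoids the adduct, and caprate arrives ionized.

2. Excite at 295 nm and observe at 320–340 nm, because tryptophan quenching can report closure itself. Verify that this protein responds.

3. Push enzyme against NAD⁺ plus trap, varying both, so that rates can be extrapolated to saturation. Include wild type at the same temperature as a reference.

4. Compare traps before interpreting any rate. This matters most, because closure preceding trap binding must have the same constants with each. A defect seen with only one points to that trap's chemistry, while agreement validates the routine series.

5. Fit the fastest trap's curves globally by numerical integration, with species-specific fluorescence factors, because a plateau can blend several steps.

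6. Check the implied dissociation constants against the steady-state record, and log the results as model-dependent. Support for this procedure is narrow, and even the best trap may contribute delay.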